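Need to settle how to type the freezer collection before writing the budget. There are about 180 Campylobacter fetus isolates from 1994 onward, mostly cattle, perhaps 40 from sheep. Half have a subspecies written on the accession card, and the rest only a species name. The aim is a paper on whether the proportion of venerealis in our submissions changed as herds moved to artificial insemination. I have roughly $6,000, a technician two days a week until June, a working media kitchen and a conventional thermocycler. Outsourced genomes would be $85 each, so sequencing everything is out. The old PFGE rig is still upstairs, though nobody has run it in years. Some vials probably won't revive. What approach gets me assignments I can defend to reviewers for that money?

I'd type everything by PCR, phenotype whatever revives, and sequence about 35 isolates for validation. Leave the PFGE rig upstairs, since recommissioning it would swallow your technician's time.

1. Allow $900 for revival and fresh stocks. Work in batches on blood agar, microaerobically at 37°C for up to a week. Save material from each vial, because dead cells often still amplify.
2. Budget $1,200 for nahE PCR for species and ISCfe1 PCR for venerealis, with reference controls. Retype everything blind to the cards, and don't rely on parA alone, which misclassifies strains.
3. Spend $400 on glycine and H2S tests, which link your results to the older literature. Run 1.1, 1.2 and 1.3% glycine alongside the standard 1%, because venerealis, including biovar intermedius, can tolerate up to 1.1%. Score only growth above that as subsp. fetus, checking the cutoff on your medium with genetically typed controls.
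4. Reserve $2,975 for 35 genomes, split between discordant isolates and a random selection of concordant ones across decades, hosts and subspecies. Assign them by core genome phylogeny alongside public references.

That leaves $525 for repeats and shipping, though the consumables are estimates. Pilot 20 vials, including the oldest, to check recovery and costs.

Before committing, confirm that your records show each herd's breeding method, or you can only claim a trend over time. Analyse cattle separately, count one isolate per herd episode, and report losses by year, since uneven survival could create a false trend.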